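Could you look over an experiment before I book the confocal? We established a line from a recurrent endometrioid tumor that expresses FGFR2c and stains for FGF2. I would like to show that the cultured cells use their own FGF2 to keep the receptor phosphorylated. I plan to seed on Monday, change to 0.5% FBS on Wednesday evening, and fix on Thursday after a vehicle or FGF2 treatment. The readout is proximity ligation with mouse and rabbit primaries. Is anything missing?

The change that matters most is on Wednesday. Put your principal slides into fresh 10% FBS, and move only a duplicate set into 0.5% for those 16 hours. FGF2 production may depend on serum, so your current schedule could yield an empty baseline beside a perfectly convincing stimulated well.

On Thursday, expose both sets for 30 minutes to vehicle, FGF2 (10 ng/mL), infigratinib (300 nM), or the two together, with heparan sulfate (5 µg/mL) throughout. Reserve untreated wells in each for FGF2 staining, and compare that with puncta per nucleus. Please don't skip this, because the precedent is one line, and labs working on other tumors see loops that withstand starvation.

Look for cellular FGF2 and a high baseline that infigratinib reduces. Extra ligand may add little if activation is already near maximal. Losing both staining and baseline in low serum points to an interrupted loop.

To identify the ligand, compare goat neutralizing anti-FGF2 with matched IgG in full serum, titrating from 25 µg/mL overnight. Then knock down FGF2 to establish that the cells supply it.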